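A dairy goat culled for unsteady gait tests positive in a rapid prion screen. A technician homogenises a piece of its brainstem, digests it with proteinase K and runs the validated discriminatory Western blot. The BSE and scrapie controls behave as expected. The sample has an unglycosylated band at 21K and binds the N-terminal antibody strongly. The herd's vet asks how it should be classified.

**1. What is the usual reading, and when does it fail?**
A 21K band indicates classical scrapie. That can fail after rodent passage, because some recipients produce 21K from BSE. Identification then needs individual blots plus transmission efficiency, which for BSE is lower in ovine VRQ mice than in ARQ and bovine PrP mice.

**2. Could a recipient have shifted this band?**
No. The tissue came straight from the goat.

**3. What should the vet be told?**
The sample types as classical scrapie, given its band size, antibody binding and valid controls.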